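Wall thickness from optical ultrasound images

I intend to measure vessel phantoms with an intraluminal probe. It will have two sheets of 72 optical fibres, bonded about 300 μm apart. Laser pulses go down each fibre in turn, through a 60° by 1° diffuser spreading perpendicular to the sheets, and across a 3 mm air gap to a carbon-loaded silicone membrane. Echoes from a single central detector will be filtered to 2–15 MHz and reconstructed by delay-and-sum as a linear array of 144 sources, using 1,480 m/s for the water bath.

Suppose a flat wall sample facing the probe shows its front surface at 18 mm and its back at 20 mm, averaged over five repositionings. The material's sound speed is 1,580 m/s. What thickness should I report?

Let's imagine that all five repositionings agree and our thickness is still wrong. The cause would have to be something that repeats every time, which points us to the assumed geometry or the assumed sound speed.

We treat two fibre sheets as one line, although they sit 0.3 mm apart. Could they be seeing different slices? A 60° spread over 3 mm stretches each spot to roughly 3.5 mm, in the same direction as the offset. The two sets of sources therefore overlap by about 90%. Even taking the full offset at 18 mm range, the extra path is about 0.3²/(2 × 18) mm, or 2.5 μm, against a shortest wavelength of about 100 μm. We would need an offset of around a millimetre before phase errors mattered, and a flat wall looks the same in neighbouring slices anyway. We can dismiss that. The air gap adds no acoustic delay either, because only light crosses it, and any common timing offset cancels when we subtract the two depths.

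Now we take sound speed, which repositioning cannot check. The reconstruction converts all travel time to distance at 1,480 m/s. That is right as far as the front surface, but sound crosses the wall at 1,580 m/s, so the back echo arrives early and the wall looks too thin. This bias is certain to be present, and we can correct it directly. An apparent 2 mm corresponds to a round trip of 2.70 μs, and with the wall facing the probe, refraction adds little.

We should report 2.00 × 1,580/1,480, which is 2.14 mm, or about 2.1 mm, stating that it is corrected for the material's sound speed. For the uncertainty, we scale the spread of the five thickness readings by the same factor and include any uncertainty in that speed, at about 0.02 mm for each 1%.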